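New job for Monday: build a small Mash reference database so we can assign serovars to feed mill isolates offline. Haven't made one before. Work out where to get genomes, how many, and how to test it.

I'll aim for about 500 Salmonella genomes, five to ten each for 50 to 70 serovars. That should cover our past isolates, the common clinical serovars and feed regulars such as Senftenberg, Mbandaka, Montevideo, Tennessee and Agona.

I can pick accessions from different SNP clusters in NCBI Pathogen Detection and download them with NCBI Datasets, covering each lineage of polyphyletic serovars like Newport and Kentucky. I'll keep assemblies of roughly 4.4 to 5.3 Mb with under 200 contigs whose labels agree with my own SeqSero2 and SISTR runs, since NCBI's stored SeqSero2 calls don't always reproduce. Conflicting genomes stay out unless an antigen gene tree and genome clustering with confirmed references agree on a name. SISTR's cgMLST label can't settle that, because it names the nearest reference even when antigens differ.

After putting the serovar in each filename, I'll build with mash sketch -k 21 -s 10000, since the default sketch size is coarse for close relatives, and query with mash dist. Raw Illumina reads need -m 2 to drop error k-mers.

For testing, I need 100 to 200 independently typed genomes from other SNP clusters, with labels checked the same way, including some of ours and some serovars absent from the database. I'll count correct, wrong and unassigned calls, tuning a distance cutoff on half (starting near 0.005) and checking it on the rest.

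Mash won't reliably separate Typhimurium from its monophasic variant, so I'll also use SeqSero2 locally for those, near ties and distant hits. The last check is a full run with the network unplugged.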